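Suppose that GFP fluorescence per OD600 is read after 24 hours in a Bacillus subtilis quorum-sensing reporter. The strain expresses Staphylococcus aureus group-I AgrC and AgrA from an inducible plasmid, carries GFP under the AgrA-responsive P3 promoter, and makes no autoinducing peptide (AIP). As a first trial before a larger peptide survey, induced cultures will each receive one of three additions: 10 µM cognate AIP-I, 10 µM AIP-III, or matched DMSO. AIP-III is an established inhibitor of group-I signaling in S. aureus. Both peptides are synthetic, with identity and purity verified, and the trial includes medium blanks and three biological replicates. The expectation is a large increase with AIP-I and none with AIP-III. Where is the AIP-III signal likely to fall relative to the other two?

My first thought is that an inhibitor with nothing to inhibit should leave GFP at the DMSO level. But AIP-III earned that label in S. aureus, where receptor abundance is under native control and the peptide competes with AIP-I. Anything that occupies AgrC while activating it much less than AIP-I does will look inhibitory there, especially as reduced signaling also cuts production of AIP, AgrC and AgrA. Inhibition therefore tells me that AIP-III binds and signals poorly, which leaves room for some activity of its own.

Would weak activity stay hidden in this reporter? There is no AIP-I to displace, and induction supplies AgrC and AgrA regardless of signaling, plausibly at high levels. These peptides generally act at nanomolar concentrations, so 10 µM should fill the receptors. Many weakly active receptors could phosphorylate enough AgrA to drive P3, and stable GFP has 24 hours to accumulate. Meanwhile, the AIP-I response cannot exceed the promoter's capacity, so a large difference in kinase activity could become a small difference in fluorescence. The foreign membrane might also alter how readily AgrC switches on, though I can't assign that a direction.

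Could AIP-III fall below DMSO instead? That would require appreciable basal signaling and a peptide that stabilizes the inactive receptor. It is possible, but AIP-III has a ring closely resembling that of AIP-I, which makes imperfect activation seem more plausible to me. Matching DMSO would require almost no effect on the receptor, or too little amplification to reveal one, and nothing stated establishes either.

Would a rise be interpretable? Verified identity and purity argue against the wrong peptide, matched DMSO covers the solvent, and blanks cover medium fluorescence. Peptide breakdown over 24 hours could shorten stimulation, but would not erase GFP already made. The three arms can therefore answer the question as they stand, and a response to AIP-III would not mean the trial had failed.

I expect AIP-III to fall above DMSO and at or below AIP-I, possibly close to AIP-I if the reporter saturates, although the size of the rise is uncertain. I would read that as partial agonism in this reporter, and would not assume that activators in the larger survey also activate S. aureus.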